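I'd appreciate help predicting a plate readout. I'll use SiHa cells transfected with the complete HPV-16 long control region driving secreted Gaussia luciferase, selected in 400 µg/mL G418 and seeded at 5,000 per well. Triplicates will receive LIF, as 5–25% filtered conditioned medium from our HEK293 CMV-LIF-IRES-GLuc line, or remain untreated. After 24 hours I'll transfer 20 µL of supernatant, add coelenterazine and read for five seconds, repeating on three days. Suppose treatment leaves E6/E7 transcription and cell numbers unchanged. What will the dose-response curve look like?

The light comes from any Gaussia luciferase in the sampled supernatant, and there are two sources. The SiHa cells secrete it under control of the HPV-16 long control region. With viral transcription and cell numbers unchanged, their contribution should be about constant. The reporter could respond differently from the native locus because its chromatin context differs, but it carries the same regulatory sequence, and any discrepancy is likely to be modest.

The second source is the treatment. The CMV-LIF-IRES-GLuc line secretes both LIF and Gaussia luciferase into its medium. The enzyme passes through the filter, enters the wells with each dose and is stable enough to largely survive 24 hours. No wash removes it, so each 20 µL sample contains the equivalent of 1–5 µL of conditioned medium. To be negligible, its activity would have to fall well below the output of just 5,000 seeded SiHa cells. A CMV-driven HEK293 culture is more likely to exceed that output, even with weaker translation from the IRES.

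The curve will therefore rise roughly linearly with the percentage of conditioned medium, with the excess over untreated wells about five times larger at 25% than at 5%, unless detection saturates. It will reproducibly mimic activation by LIF while measuring carried-over enzyme. The same dilutions incubated in cell-free wells should show a similar slope. A valid test needs recombinant LIF or medium from a producer lacking GLuc, with E6/E7 RT-qPCR to check the native genes.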